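Can a tag that seems harmless change an experiment's answer?

In yeast, a mutant cell-cycle protein relieves certain defects in finishing mitosis. With a detection tag attached, the same mutant reportedly worsens them. The evidence is limited, and nobody knows the mechanism.

In enzyme assays, a histidine tag on ubiquitin can hinder its transfer to one substrate while sparing another, possibly through charge repulsion. A good substrate then looks poor, although the positive control works.

In both, a property of the combination gets assigned to one component.

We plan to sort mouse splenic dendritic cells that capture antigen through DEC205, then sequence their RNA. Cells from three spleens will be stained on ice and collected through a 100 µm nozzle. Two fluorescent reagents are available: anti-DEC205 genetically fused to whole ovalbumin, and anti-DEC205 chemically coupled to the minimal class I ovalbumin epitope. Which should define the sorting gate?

Either gate treats an antibody with an appendage as though only the antibody could bind. Yet appendages offer fresh surfaces, which can make contacts as well as break them.

| Carrier | Addition | Mistaken inference |
|---|---|---|
| Yeast mutant protein | Detection tag | The mutation worsens the defect |
| Ubiquitin | Histidine tag | The substrate is poor |
| Anti-DEC205 | Minimal epitope | Every stained cell used DEC205 |

These cases share a pattern, with no common mechanism established. Here, extra binding would admit the wrong cells and mix their RNA into the profile. Also, a tag can be omitted, whereas this experiment needs its antigen.

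**What to remember:** The coupled minimal epitope binds dendritic cells itself, even on ice, and stains the receptor-poor CD8α− subset. The full-length fusion restores selectivity, which you could not guess from its size.

**What to do:** Choose the fusion and titrate to a subsaturating dose. Before sorting, confirm that 15 minutes with 100 µg/ml unlabelled anti-DEC205 abolishes staining, and that an isotype antibody carrying the same antigen stays near background.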